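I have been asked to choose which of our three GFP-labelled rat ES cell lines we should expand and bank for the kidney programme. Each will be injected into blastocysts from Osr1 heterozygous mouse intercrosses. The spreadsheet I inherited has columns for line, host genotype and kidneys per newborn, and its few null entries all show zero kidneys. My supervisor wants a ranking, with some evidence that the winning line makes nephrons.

I should rank these lines at E13.5, comparing them at similar tail chimerism. Kidneys seem to require about 30–40% rat cells in the tail, and embryos with that load are not expected to outlive E14.5. Scoring newborns could give my best line a zero because all its successes had died.

My working order will be as follows.

1. I will keep the Osr1 host, which leaves both the nephron progenitor and ureteric bud lineages vacant.
2. I will book dissections eleven days after transfer into E2.5 females, logging viability, genotype and kidney count for every embryo. Non-null chimeras occasionally lack kidneys too, so I cannot genotype by eye.
3. I will run dissociated tails through the cytometer for percent GFP. Lung is no substitute, as it does not track the kidney. I will check that tail and kidney agree in non-null littermates, where complementation has not enriched the donor cells.
4. For each line and genotype, I will plot kidney count against tail percentage. My threshold range runs between the lowest null with kidneys and the highest null without them. On each side, I will divide nulls with kidneys by live null chimeras.
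5. I will verify origin by species-specific RT-qPCR, normalising mouse transcripts to mouse Gapdh. I expect little mouse Six2 or Ret relative to non-null chimeras, with mouse Foxd1 remaining in the mixed stroma.
6. For the nephron evidence, I will grow other kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL.

I will favour the line that most reliably gives live, rescued nulls whose kidneys differentiate. A line that never reaches 30–40% contributes poorly, but its ability to make kidneys remains untested. The threshold and survival limit are both loosely established, so my own plots and viability records take priority. The ranking will say nothing about renal function.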